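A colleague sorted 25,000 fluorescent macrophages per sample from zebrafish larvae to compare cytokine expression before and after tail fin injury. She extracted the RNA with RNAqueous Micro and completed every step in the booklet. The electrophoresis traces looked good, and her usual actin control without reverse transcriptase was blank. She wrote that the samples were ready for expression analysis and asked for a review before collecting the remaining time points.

The blank actin well cannot establish that genomic DNA is gone. This kit's DNase tends to leave some, occasionally even after repeat digestion, which can exaggerate cytokine expression. She should test 2 ng of RNA, without reverse transcription, against a multicopy repeat, which is much more sensitive. She also needs no-template wells and actin primers that amplify genomic DNA. Weak repeat amplification alone indicates traces, while both targets amplifying calls for redigestion and retesting.

For the full series, I recommend RNeasy Plus Micro, whose column alone removes almost all DNA from small samples. Support comes only from whole embryos, so she should run the same check.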